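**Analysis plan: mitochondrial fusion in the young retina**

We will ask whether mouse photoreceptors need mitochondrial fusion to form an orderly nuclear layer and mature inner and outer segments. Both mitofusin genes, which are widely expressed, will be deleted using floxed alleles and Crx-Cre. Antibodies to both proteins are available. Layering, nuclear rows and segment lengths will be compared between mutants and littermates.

**Eligible animals.** We will verify the construct and use the 219-kb BAC-Crx-Cre, which shows no detectable recombination in pigment epithelium. Accepting any stock called Crx-Cre could admit the 12-kb line, which also deletes there and would confound attribution to photoreceptors. Healthy single knockouts will not qualify a driver, since the remaining paralog can conceal unwanted deletion.

**Rationale.** On an HSP90α-null background, HSP90β deletion by the 12-kb line produces undersized mice with whorled retinas. Deletion by the BAC line preserves body growth and early layering, while most outer segments fail to develop. Such divergence is established for cytosolic HSP90 and cannot be assumed for mitofusins, but other tissues need fusion, so we adopt the same default.

**Timing.** Collection will start at postnatal day 9, with later samples to distinguish developmental failure from degeneration.

**Verification.** Protein retained by the inner retina can hide photoreceptor loss in whole-retina immunoblots. We will therefore base the primary comparison on BAC animals whose stained sections show both proteins missing from photoreceptors.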